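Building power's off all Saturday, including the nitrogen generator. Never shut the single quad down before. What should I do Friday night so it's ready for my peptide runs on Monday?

Do a controlled vent and full shutdown on Friday, and restart on Sunday if you can, so it pumps down overnight. Follow your model's venting procedure, since the order varies, and allow about two hours.

First run a peptide standard, note the vacuum readings and back up your tune and methods. Flush out any salts with 10% acetonitrile, then leave the column in acid-free 70% acetonitrile.

Stop the LC flow and select vent in the software, leaving the nitrogen on while the heaters cool. Let the turbo spin down before the roughing pump goes off, and never leave it under vacuum with that pump stopped, as oil can be drawn back. Switch off the MS, LC, computer and generator, and unplug them against surges. Check the pump oil while it's off.

Once power is reliably back, start the generator and let it reach pressure and purity. Close any manual vent valve, then power up and pump down. If the turbo won't reach speed, check that valve and any seals you disturbed.

On Monday, compare the vacuum with Friday's, run a check tune and repeat your standard. If nobody can come in Sunday, start early and plan on samples late Monday or Tuesday, because masses can drift until the analyser temperature settles.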